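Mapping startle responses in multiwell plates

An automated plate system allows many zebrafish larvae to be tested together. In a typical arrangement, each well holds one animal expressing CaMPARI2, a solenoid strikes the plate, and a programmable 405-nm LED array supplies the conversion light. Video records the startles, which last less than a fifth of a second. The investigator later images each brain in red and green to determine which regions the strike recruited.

The critical setting is the interval between strike and light. Intuition suggests that convertibility peaks immediately and then fades. In practice, pulses beginning 500-750 ms after the stimulus tend to give stronger, more uniform labeling than those beginning at 250 ms. The lag is attributed, without direct proof, to calcium buildup and slow changes in the indicator.

Program a 250-ms pulse to begin 750 ms after each strike. A 125-ms pulse at 625 ms offers tighter timing with smaller fold changes. Run about 100 cycles, 45 s apart, and measure irradiance across the wells, aiming near 1.1 W/cm².

Control plates receive the same strikes, with each pulse ending as the strike lands. Their startle rates should match those of the experimental plates. Following atlas registration, express each region's red/green ratio, R, as log2(R / median control R).

Findings are not uniform across laboratories. Validate each new system with roughly ten larvae at each of 250, 500, 750 and 1,000 ms, and adopt the onset giving strong, repeatable enrichment in regions specified beforehand.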